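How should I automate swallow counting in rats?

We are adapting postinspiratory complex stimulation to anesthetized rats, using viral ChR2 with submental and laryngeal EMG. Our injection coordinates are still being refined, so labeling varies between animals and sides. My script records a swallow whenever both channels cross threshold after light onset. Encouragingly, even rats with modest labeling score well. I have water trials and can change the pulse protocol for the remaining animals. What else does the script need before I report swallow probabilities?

Have it measure which channel peaks first. On the rectified, smoothed traces, calculate lag = laryngeal peak time − submental peak time. A normal swallow gives a positive value. Thin, uneven expression can produce strong bursts in both channels with a negative value, possibly because the swallow generator is only partly engaged. Your threshold rule accepts both, which could explain why the modestly labeled rats do so well.

Then work through the rest.

1. Confirm normal timing from each rat's water swallows. If water does nothing, check whether anesthesia is too deep.
2. Vary pulse length, for example with 25 pulses at each of five durations from 40 to 200 ms. Spread them over the breath, and read little into failures in late expiration, when swallows are less likely anyway.
3. Note whether the bursts continue after short pulses end. Fit burst duration against pulse duration separately for every rat and response pattern.
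4. Give the script four outputs. "Swallow" requires a positive lag, activity beyond short pulses and a slope near zero. "Atypical mixed" means clear bursts on both channels, a negative lag and activity that is confined to the light and lengthens with it. "Laryngeal activation" also follows the light but is predominantly laryngeal. The last is "no response". Send borderline trials for review, since laryngeal activation can carry some submental signal.
5. Make sure the water swallows pass your timing rules. Do not demand equal size, because real light-evoked swallows may be about a third shorter with half the submental amplitude.
6. Have someone who has not seen the EMG count labeled cells on each side. Compare categories with total count and asymmetry, and list atypical rats separately.

The evidence for this pattern is thin and comes from anesthetized mice, so treat it as a prediction for rats. Comparing one-sided with two-sided light in well-labeled animals would help show whether imbalance produces it.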